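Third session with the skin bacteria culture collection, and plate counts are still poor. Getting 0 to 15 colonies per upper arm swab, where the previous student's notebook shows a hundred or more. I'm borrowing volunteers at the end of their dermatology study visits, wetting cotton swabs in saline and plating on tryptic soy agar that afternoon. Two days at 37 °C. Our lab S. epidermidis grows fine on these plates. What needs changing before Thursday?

My best bet is that the skin has been cleaned or treated before you reach it. Dermatology visits often involve alcohol wipes, antiseptics, creams or tape stripping. Ask the study nurse what touches that arm, and arrange to swab before the visit starts, or use an untreated site if your approval covers it.

Next comes poor recovery, since cotton and plain saline release cells poorly. Use a flocked swab wetted in PBS with 0.1% Tween 80, and rub a 5 × 5 cm area firmly for 30 to 60 seconds. Vortex in 0.5 ml for 30 seconds and spread 100 to 200 µl within two hours, keeping it cool and wet meanwhile. Check the notebook for area, site and fraction plated, as these alone could explain the gap.

Your S. epidermidis control makes bad plates unlikely, but reread them at five days for slower colonies. If the previous student incubated anaerobically, those counts probably included Cutibacterium, which needs five to seven days, ideally on blood agar.

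On Thursday, swab two or three volunteers before and after their visits, using both methods on adjacent patches, plus a forehead swab and a blank. Higher counts beforehand implicate the visit, while higher flocked counts implicate recovery. If only the forehead grows well, those arms are simply sparse, so sample a larger area.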